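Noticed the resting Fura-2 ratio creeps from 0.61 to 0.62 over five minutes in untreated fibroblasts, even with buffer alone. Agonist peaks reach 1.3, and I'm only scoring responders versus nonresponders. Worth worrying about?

No. A drift of 0.01 is about 1.5% of your agonist response of roughly 0.7, so it won't turn a nonresponder into a responder. Creep that small is common with Fura-2, usually from slight bleaching or dye leakage.

Take each cell's baseline from the 30 to 60 seconds before addition, and use one fixed threshold, such as a rise of 0.1, that your buffer-only traces never reach. I'd only look again if the drift grew to several hundredths over a recording or began to accelerate.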